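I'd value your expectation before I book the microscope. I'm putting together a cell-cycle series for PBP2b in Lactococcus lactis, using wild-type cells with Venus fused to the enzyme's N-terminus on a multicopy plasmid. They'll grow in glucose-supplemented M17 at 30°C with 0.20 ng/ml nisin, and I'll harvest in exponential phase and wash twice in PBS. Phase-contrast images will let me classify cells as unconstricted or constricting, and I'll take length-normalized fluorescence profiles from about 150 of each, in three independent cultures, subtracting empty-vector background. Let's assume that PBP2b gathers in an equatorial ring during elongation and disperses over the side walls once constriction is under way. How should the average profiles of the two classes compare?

I'd expect the unconstricted cells to give a clear peak at midcell, and the constricting cells to give a broader, flatter profile with that peak much reduced or gone.

An equatorial ring puts a lot of fluorophore at one position along the long axis, and normalizing length lines those positions up near 0.5, so averaging reinforces the peak. Once the enzyme disperses over the side walls, the signal spreads along both halves of the cell. You may see two broad shoulders with a shallow central dip, since the cell is narrower at the constriction. Cells that have only just begun constricting could leave a small residual peak.

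I do ask myself whether Venus will report the enzyme faithfully. The N-terminus of this kind of PBP is cytoplasmic, where Venus folds well, and it lies across the membrane from the catalytic domain, so it's a sensible place for the tag. Your cells also keep their native PBP2b, so wall synthesis doesn't depend on the fusion being active. If some Venus were clipped off, it would add a diffuse cytoplasmic glow in both classes, lowering the contrast without creating a stage-specific ring. Erasing the difference would take extensive cleavage or a loss of targeting, and nothing here points to either.

About 150 cells per class in three cultures should be ample to see that change in shape, so go ahead and book the microscope.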